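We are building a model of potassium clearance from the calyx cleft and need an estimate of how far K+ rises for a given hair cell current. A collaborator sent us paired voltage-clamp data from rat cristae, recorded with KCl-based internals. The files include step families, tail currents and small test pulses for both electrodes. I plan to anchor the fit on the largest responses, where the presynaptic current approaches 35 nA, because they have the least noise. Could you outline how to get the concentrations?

Your anchor sweeps may contain no hair cell response. Currents of 30–40 nA can flow from a pipette whose seal has failed, ejecting K+ that imitates transmission. Your model would then describe delivery from glass.

1. Screen each family before leak subtraction. Look for a holding resistance above roughly 100 MΩ near −100 mV, membrane capacity transients, and voltage-gated currents with tails. Lost transients and an ohmic line through the origin mean exclusion. Amplitude alone cannot decide this.

2. Cross-check the calyx. Suspect ejection when its on and off jumps match, or when its evoked time constant lies within about 10% of that from its own +10 mV pulse. Give the presynaptic evidence priority.

3. For the surviving hair cells, correct voltages for series resistance. From end-of-step (ss) and immediate tail values, calculate G = (Iss − Itail)/(Vss − Vtail), then Erev = Vss − Iss/G. Accumulation should make Erev more positive as outward current increases.

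4. Estimate cleft concentration as [K+]in × exp(F × Erev/RT), with Erev in volts. This assumes a K+-selective conductance, so treat the values as approximate when fitting clearance.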